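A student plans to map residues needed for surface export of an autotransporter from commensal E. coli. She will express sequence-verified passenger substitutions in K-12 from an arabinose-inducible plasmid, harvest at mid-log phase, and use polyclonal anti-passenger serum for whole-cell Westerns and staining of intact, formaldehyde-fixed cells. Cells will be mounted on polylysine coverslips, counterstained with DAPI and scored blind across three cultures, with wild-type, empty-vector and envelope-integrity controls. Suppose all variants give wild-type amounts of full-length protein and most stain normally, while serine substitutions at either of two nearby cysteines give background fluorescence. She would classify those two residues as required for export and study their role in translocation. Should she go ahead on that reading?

A fluorescent cell tells us two things at once: the passenger is outside, and the serum recognizes it in its fixed surface form. A dark cell could have lost either property, so we need to see which the controls establish.

Poor expression or wholesale degradation is unlikely, since full-length protein is at wild-type levels. That also argues against extensive shedding. The empty vector covers nonspecific staining, and the integrity control guards against antibody reaching the periplasm. None of these locates the protein in a dark cell.

The identity of the residues matters here. Two nearby cysteines with the same phenotype suggest a disulfide, formed in the periplasm, that holds part of the passenger in shape. Without it, the passenger might reach the surface but lack the folded epitopes that dominate staining. We would normally expect polyclonal serum to tolerate a substitution, which gives her reading some support. However, losing a disulfide can disturb a whole domain, and only a subset of the antibodies may bind fixed, intact cells. The normal Western does not settle this, because it reports linear epitopes on denatured protein.

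An export defect remains plausible, since passenger folding can help drive translocation. But many autotransporters cross the outer membrane without any disulfide, and an exported, misfolded passenger could give exactly the same blot and images as a trapped one.

I would hold off on the classification and add one test: treat intact, unfixed cells with proteinase K and follow the full-length band by Western, where we know the serum recognizes both variants. That test should include wild type, a periplasmic marker that must stay protected, and permeabilized cells to show that the protein is digestible. Loss of the mutant band from intact cells would point to successful export with altered recognition, while protection until permeabilization would support her reading. I am unsure which she will find, but confident that staining alone risks mislabeling these residues.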